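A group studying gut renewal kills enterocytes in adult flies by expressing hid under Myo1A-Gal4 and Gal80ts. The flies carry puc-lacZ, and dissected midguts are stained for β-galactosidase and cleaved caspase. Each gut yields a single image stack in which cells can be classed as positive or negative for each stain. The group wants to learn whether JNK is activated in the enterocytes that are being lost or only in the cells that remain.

The design follows from what must happen for one cell to carry both stains.

First, the reporter must be transcribed and translated, so it appears hours after caspase activation. A recently triggered cell is thus caspase-positive and reporter-negative even if JNK is active. Second, the reporter is depleted in advanced apoptosis, probably by the death process, so a late cell looks negative too. Only the interval between these stages gives double labeling. Survivors never reach the second stage and can keep their label.

Now consider the whole tissue. At the end of a short pulse, most dying cells are too early. After a long pulse, such as 16 h, plus recovery, many are too late, and survivors appear to respond alone. A short pulse followed by a wait places the most dying cells within the visible interval. Visibility must therefore take priority over the amount of killing.

This gives the procedure.

1. Include UAS-GFP to mark the driver domain through recovery, and keep the flies at 18 °C.
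2. Shift them to 30 °C for 6 h, then return them to 18 °C for 6 h before dissecting.
3. Bracket that sample with recoveries of 0, 12 and 24 h. The starting times rest on a few qualitatively imaged schedules in larval discs, and the gut may differ.
4. Treat flies lacking hid identically, since the reporter has a baseline and warming may affect it.
5. If caspase is active but the reporter remains at baseline, lengthen recovery. If death is extensive and only survivors are labeled, reduce the pulse before accepting that result.
6. Score GFP independently of caspase. Surviving enterocytes within the domain may be responding to their own Hid, so their label does not establish a signal from dying cells.

Because this reasoning depends on making a reporter protein, the same times need not suit phospho-JNK staining.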